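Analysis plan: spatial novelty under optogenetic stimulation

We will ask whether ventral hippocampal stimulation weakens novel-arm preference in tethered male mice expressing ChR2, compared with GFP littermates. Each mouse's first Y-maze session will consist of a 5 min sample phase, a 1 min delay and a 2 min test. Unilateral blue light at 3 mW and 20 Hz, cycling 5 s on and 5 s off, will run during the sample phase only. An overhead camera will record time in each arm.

The primary analysis will be a direct comparison of novel-arm preference between ChR2 mice and concurrent GFP controls. That comparison loses its meaning when controls fall to chance, as they do in a repeat session with this light during the delay and test. Here the light is confined to sampling in a first session, a protocol under which controls keep enough preference to reveal a deficit. The ordinary analysis therefore applies.

1. Define preference as the time in the novel arm divided by the time in both goal arms, multiplied by 100. Leave out the start arm and center, and use the whole test.
2. Fix the sample size in advance. Use control estimates appropriate to first-session, sample-phase stimulation, and aim for 80% power to detect the smallest loss of preference that would matter.
3. Balance the position of the closed arm across groups, mix the running order, and clean the maze between phases. Give both groups the same tether and light.
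4. Check tracking, expression and fiber placement blind to behavioral outcome. Remove mice with missed targets or failed expression, and those that never leave the start arm, listing every exclusion.
5. Test the GFP mean against 50% with a one-sample t-test, as the routine confirmation that the task worked.
6. Compare the groups with a two-sided Welch's t-test at the 0.05 level, and report the estimated difference with its confidence interval.
7. Summarize distance moved and arm visits during sampling, so that readers can judge whether both groups had a similar chance to learn the maze.

Reduced preference in the ChR2 group will be interpreted as an effect of stimulation during encoding, since that is when the light is delivered. The study will go ahead on this schedule with the usual opsin-versus-control test.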